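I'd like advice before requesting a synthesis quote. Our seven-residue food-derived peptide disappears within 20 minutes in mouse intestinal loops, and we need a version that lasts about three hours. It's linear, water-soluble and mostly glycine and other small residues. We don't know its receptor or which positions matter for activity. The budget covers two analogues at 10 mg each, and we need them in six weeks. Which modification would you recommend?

I would order one analogue with N-terminal acetylation and C-terminal amidation, and a second with both caps plus internal protection. Capping is cheap, preserves the side chains and hinders the brush-border exopeptidases that commonly destroy short peptides. For the second, replace one or two internal glycines with sarcosine, which protects neighbouring bonds. Aib is the better choice for replacing alanine. This analogue is likelier to last three hours, but also likelier to lose activity.

I wouldn't spend a slot on an all-D or retro-inverso version. Glycine has no D form, so an uncapped glycine at either end may still be trimmed, while inverting the other residues could abolish binding. With such an end, the half-life might only double, far short of what you need. The gain varies and can be much larger, so if you do try one, measure its survival in your loops before relying on it. Cyclization is better left for a later round, given the cost and synthesis risk.

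If you can spare a few days, run full-scan LC-MS on loop fluid collected at 5 and 15 minutes. The fragments show where to put the substitutions. If there are none, check tissue and plasma, since stabilization won't prevent absorption.

Request at least 95% purity, acetate salt, net peptide content and 1 mg aliquots. Three to four weeks is typical, but confirm that this includes salt exchange.

Test both against the parent for activity as well as stability, because the free ends may matter. If neither works, continuously perfusing the original can provide three hours of exposure.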